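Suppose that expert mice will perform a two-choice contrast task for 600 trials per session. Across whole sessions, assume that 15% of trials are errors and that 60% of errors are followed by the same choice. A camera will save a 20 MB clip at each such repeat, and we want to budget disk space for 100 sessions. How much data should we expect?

The repetition figure merges all trials, and merged figures can conceal components that run in opposite directions. Disengaged mice keep choosing one side and contribute disproportionately many errors, so a pooled analysis can show repetition even when engaged mice switch. Positive error weights that persist across lags, and repetition that climbs during error runs, betray this. A study of how errors guide decisions would therefore need a latent-state model.

The harm, however, requires reading the total as a property of one component. These mice may well disengage, but the camera saves the same clip in either state, and the pooled rate already counts both. Use it as it stands. Each session should yield about 600 × 0.15 × 0.60 = 54 clips, so expect roughly 108 GB from 100 sessions.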